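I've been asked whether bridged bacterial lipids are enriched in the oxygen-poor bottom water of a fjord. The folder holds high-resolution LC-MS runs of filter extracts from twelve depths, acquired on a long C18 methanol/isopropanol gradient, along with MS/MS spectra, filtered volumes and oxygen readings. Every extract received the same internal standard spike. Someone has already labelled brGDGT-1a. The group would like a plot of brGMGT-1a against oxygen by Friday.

My plot depends on choosing the right peaks. I'm tempted to look a few minutes before brGDGT-1a, because bridged isoprenoid tetraethers precede their partners on C18. But that order can't be assumed for branched ones. I should expect brGMGT-1a just afterwards, with two maxima about 0.4 and 0.7 minutes later. An early window could give me false zeros throughout the water column.

I'll anchor on m/z 1022.010, extract 1019.994 at about 3 ppm, and inspect the following minute, tail included, before checking the remaining trace. Since brGDGT-1b has the same formula, each candidate needs MS/MS. Ready loss of a whole alkyl chain points to an unbridged lipid, while suppressed loss supports the bridge.

Those offsets rest on one method, so I'll check my assignments and spacing with a characterised extract in both normal and reversed phase. Then I'll sum the protonated, ammonium and sodium signals over both confirmed peaks and divide by internal standard area and litres filtered. That gives me a relative abundance to plot against oxygen.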